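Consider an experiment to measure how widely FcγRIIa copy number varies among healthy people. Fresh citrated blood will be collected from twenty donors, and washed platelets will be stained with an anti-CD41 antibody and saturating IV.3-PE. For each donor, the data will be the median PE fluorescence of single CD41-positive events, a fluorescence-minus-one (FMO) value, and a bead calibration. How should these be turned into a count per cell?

Begin with what contributes to the fluorescence:

Measured signal = background + IV.3 on FcγRIIa + IV.3 on FcγRIIb.

The FMO estimates only the first term, so subtraction isolates FcγRIIa when the last term is negligible. On blood B cells, saturating IV.3 does bind FcγRIIb, and cells bearing that receptor can be overcounted. For such cells, the default is to pre-block with unlabeled 2B6 N297Q at 10 µg/mL and, since results differ among laboratories, to check staining with and without it.

Here the cells are platelets, which lack FcγRIIb. The last term is therefore zero, whichever part of IV.3 is responsible for binding that receptor, and 2B6 would have nothing to block. What remains is:

IV.3 bound per platelet = (PE molecules in the stained sample − PE equivalents in the FMO) ÷ PE molecules per antibody.

Saturation makes this a measure of available FcγRIIa, whereas a lower concentration would leave receptors uncounted. Convert both medians with the beads, apply the formula, and compare the donors using the planned stain without 2B6.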